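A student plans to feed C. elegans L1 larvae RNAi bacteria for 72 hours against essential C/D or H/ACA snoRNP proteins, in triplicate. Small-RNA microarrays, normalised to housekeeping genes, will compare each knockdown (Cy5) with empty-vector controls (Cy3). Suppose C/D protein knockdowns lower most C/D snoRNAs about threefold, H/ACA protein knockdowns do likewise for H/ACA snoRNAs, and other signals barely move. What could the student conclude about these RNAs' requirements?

The telling detail is that the losses are reciprocal: each set of knockdowns lowers its own class of snoRNA and spares the other. This matters because the proteins are essential. After 72 hours of RNAi from L1, the worms may well be slow-growing or sick compared with the empty-vector controls, and poor health could alter small RNA levels.

For sickness to explain these results, however, it would have to lower only C/D snoRNAs in one set of worms and only H/ACA snoRNAs in the other. Both treatments impair ribosome production, so their general effects should be similar and should extend across both classes. Instead, the unaffected class and the other small RNAs stay steady in the very same samples. Normalisation cannot create the pattern either, since it shifts all signals on an array together. General ill health therefore does not account for the threefold drops.

The student can conclude that most C/D snoRNAs need C/D snoRNP proteins to accumulate to normal levels in vivo, that most H/ACA snoRNAs likewise need H/ACA proteins, and that neither class depends appreciably on the other's proteins under these conditions. This fits the way snoRNPs assemble, with core proteins binding their partner RNAs and protecting them from nucleases during and after processing. The arrays measure steady-state abundance, so the demonstrated requirement is for accumulation, with stabilisation as the likely mechanism.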